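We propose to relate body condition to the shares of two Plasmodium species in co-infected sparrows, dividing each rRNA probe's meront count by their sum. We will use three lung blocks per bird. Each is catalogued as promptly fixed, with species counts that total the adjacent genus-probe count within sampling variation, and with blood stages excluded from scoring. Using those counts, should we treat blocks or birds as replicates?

Circulating parasites mistaken for meronts would be the usual objection, but the scoring excludes them.

I also paused over shares built from two separate detectors, since a target that is recognised poorly cedes part of its share to the other. In reptile blood, primers meant for one parasite can favour a relative and hide their intended target. Species probes can likewise leave Plasmodium meronts unlabelled in mixed infections, exaggerating the better-stained species.

That distortion requires meronts missing from the sum, which would show as an excess on the genus section. Here the totals agree in every block, so the proposed denominator is reasonable.

Proceed with the shares as defined. Pool each bird's three blocks and treat birds as the replicates, because body condition is measured once per bird.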